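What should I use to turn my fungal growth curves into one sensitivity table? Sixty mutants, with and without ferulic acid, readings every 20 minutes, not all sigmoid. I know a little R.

I'd use the R package gcplyr and base the table on area under the curve, with lag delay and endpoint inhibition beside it. None assumes a curve shape. Area gives a handy ranking, but blends longer lag, slower growth and lower yield, which mutations can change separately. Growthcurver is simpler, but its fitted parameters assume a logistic curve, so they'd mislead for some of yours.

Get the data into one long table with columns for run, plate, well, strain, treatment, time in hours and OD. Subtract the matching blanks, since ferulic acid medium may read differently, and each well's starting OD. Plot every well with ggplot2 to catch bubbles, clumps and drying. Choose one time window for everything, ending about when the untreated parent levels off. Then group by run, plate, well, strain and treatment in dplyr and call summarise(area = auc(x = time, y = od)). Also extract final OD and time to a fixed OD just above noise. Lag delay is treated minus untreated time, and inhibition is 1 − treated/untreated final OD.

Average the technical replicates and, within each run, calculate log2 of treated area over untreated area for each strain. Subtract the parent's value, ideally from the same plate. This score allows for mutants that simply grow poorly: zero means parent-like, and minus one means the mutant retains half as much of its growth as the parent does. The untreated wells should contain the same solvent at the same pH.

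With three or more independent runs, fit lm(log2(area) ~ run + strain * treatment) to those averages, with the parent and untreated as reference levels. The interaction terms give each mutant's score and p value, which you can correct using p.adjust with method "BH". With only one run, rank the strains and retest the extremes.

Give the final table one row per mutant, showing untreated growth relative to the parent, score, confidence interval, adjusted p value, lag delay and inhibition. Keep strains reproducibly worse than the parent on any sensitivity measure. Flag strains that barely grow untreated, because their ratios are unstable. Finally, rerun with a window a few hours shorter and longer, and put most trust in hits that survive both. If your fungus is filamentous, check the negatives on ferulic acid agar before discarding any, since OD may miss defects in hyphal extension.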